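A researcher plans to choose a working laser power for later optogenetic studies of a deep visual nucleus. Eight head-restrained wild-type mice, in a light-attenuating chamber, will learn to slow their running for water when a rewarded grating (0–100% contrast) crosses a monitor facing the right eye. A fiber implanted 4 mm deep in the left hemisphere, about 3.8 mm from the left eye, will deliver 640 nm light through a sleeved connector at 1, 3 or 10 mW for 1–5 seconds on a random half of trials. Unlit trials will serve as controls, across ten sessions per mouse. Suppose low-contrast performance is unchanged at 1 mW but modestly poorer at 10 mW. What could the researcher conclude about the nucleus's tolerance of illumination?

Suppose we blamed the nucleus and were wrong. What would our unlit trials have missed? They remove light from everywhere at once, so they cannot tell us where it acted. The sleeve blocks leakage at the connector, but 640 nm light travels well through tissue, and the left retina is only 3.8 mm away.

At 10 mW we deliver roughly 3 × 10¹⁶ photons per second. Even if only one in ten thousand reaches the retina, and we discount another thousandfold or more for poor red sensitivity, we have the equivalent of roughly a billion green photons per second. That is far above rod threshold, especially in an eye facing away from the monitor in a dark chamber. The resulting glow could distract or cue the mouse, with faint gratings suffering first.

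We should also consider heating. Red light at this power for a few seconds probably warms tissue by a few tenths of a degree, perhaps approaching one degree. That could alter firing, but it is marginal, whereas retinal stimulation probably exceeds threshold by orders of magnitude.

So we cannot read this as the nucleus tolerating 1 mW but not 10 mW. The likeliest explanation is that the mice see the laser, and they may see 1 mW too. We should light-adapt the left eye with steady illumination, confirm by electroretinography that the laser response is suppressed, and repeat the power series. If the deficit disappears, 10 mW may be usable under those conditions. If it persists, we should investigate local heating.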